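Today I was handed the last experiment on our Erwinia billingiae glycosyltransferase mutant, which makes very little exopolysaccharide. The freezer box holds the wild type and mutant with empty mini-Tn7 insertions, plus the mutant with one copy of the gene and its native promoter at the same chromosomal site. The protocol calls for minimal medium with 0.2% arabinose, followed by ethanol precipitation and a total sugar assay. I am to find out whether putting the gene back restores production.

The arabinose makes me pause. With a multicopy pBAD construct, that dose can overproduce a glycosyltransferase and suppress the polymer, hiding a rescue that leakage alone would give. In that case I would read uninduced cultures first and induce the construct in the wild type too.

But this gene is a single copy under its own promoter, so there is no arabinose-driven overexpression to worry about. I will follow the protocol as written, harvest the three strains at the same growth phase, and compare polysaccharide per unit of cell density.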